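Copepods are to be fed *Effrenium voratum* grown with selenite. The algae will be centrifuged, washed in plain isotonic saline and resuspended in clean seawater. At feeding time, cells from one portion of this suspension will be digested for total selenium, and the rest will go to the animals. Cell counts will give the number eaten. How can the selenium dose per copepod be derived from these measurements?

Begin with what one cell carries. Write its selenium content as

q = O + I + S,

where O is organic selenium, I is internal inorganic selenium, and S is inorganic selenium on its surface.

Washing causes trouble when an analyst reads an extract's selenite peak as internal, or calculates an organic share from it. Plain washes leave more selenite than phosphate washes, so those answers depend on the preparation.

Here the quantity wanted is the total in the food as offered. A copepod that swallows a cell receives all three terms, and the digest measures all three in cells from the same suspension. Assigning some selenite to I or to S leaves q unchanged, so its location cannot affect the dose. Washing the analytical portion with phosphate would remove selenium that the animals eat and understate their intake.

The ordinary procedure follows from this.

1. Harvest and wash the algae as one batch in phosphate-free saline, then resuspend them in clean seawater.
2. At feeding time, pellet a portion without further washing and determine the number of cells recovered, n.
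3. Digest that pellet and measure its total selenium, M. Process a cell-free blank in the same way to obtain B.
4. Calculate the content per cell as q = (M − B) / n.
5. Count algae in the feeding bottles at the start and end. Use bottles without copepods to correct for algal growth or other losses, giving the number of cells eaten, N.
6. For A animals, calculate the ingested dose per copepod as D = q × N / A. Divide by the feeding time if a rate is wanted.

No step requires selenite to be assigned to the inside or outside of a cell. Keep the plain washes and report D as total selenium ingested per copepod.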